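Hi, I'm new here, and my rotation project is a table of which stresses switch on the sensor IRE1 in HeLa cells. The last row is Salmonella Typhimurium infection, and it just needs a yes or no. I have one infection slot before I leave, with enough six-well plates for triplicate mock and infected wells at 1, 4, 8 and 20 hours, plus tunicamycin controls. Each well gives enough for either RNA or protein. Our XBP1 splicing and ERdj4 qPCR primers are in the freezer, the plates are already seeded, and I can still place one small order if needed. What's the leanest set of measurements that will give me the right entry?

Your primers record spliced XBP1 and one of its target transcripts, whereas the table asks about IRE1 itself. Between the two, IRE1 has to cluster, phosphorylate itself and cut XBP1 mRNA, and the resulting protein has to induce ERdj4. With tunicamycin these steps move together. A bacterium that injects effectors and alters host membranes could separate them, and phosphorylated IRE1 can signal through TRAF2 and JNK without much splicing.

That matters mostly for a negative result. Increased splicing would be a convincing yes, because the cut is specific to IRE1. Flat splicing could mean either an idle sensor or a blocked output, and ERdj4 cannot distinguish these because it lies further down the same path. Tunicamycin only shows that the assay works in uninfected cells. With one infection, you need to save protein now to be able to interpret a no.

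Timing worries me less, since 1 to 20 hours spans invasion through replication, and matched mocks cover handling and ageing medium. Uninfected neighbours will dilute the signal, but basal splicing is low, so a substantial response should show at ordinary infection rates. The third RNA well therefore buys less than a look at IRE1. A Phos-tag gel needs only a total IRE1 antibody, and neighbouring time points help you judge single lysates.

At each time, use two wells for XBP1 splicing and one for an IRE1 Phos-tag blot, splitting mock, infected and tunicamycin samples alike. Skip ERdj4, and order Phos-tag reagent and total IRE1 antibody. Enter yes if either readout clearly exceeds mock, noting "phosphorylation only" where applicable, and no if both stay flat while tunicamycin works. Activation without splicing is an unproven risk, but plausible enough to justify those wells.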